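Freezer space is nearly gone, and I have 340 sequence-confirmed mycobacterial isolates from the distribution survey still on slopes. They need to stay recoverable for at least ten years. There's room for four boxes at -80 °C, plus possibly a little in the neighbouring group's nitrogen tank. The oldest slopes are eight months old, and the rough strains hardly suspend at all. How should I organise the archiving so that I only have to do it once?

I'd freeze everything at -80 °C, one vial per isolate. Four 100-place boxes will hold them, but 81-place boxes won't.

1. Subculture onto 7H10 or 7H11 with OADC in batches, oldest first, and check purity. Rescue reluctant slopes with supplemented 7H9.
2. Put several loopfuls of fresh growth into 1 mL of 7H9 with 15 to 20% glycerol.
3. Vortex rough strains with sterile glass beads, let aerosols settle and open in the cabinet. Remaining clumps freeze perfectly well.
4. Make duplicates at the same sitting for vapour-phase nitrogen, prioritising irreplaceable strains. Send other duplicates off site if possible.
5. Use cryogenic labels and log positions against sequence records.
6. After a month, revive 10%, plus any poor growers, before discarding slopes.

For retrieval, scrape the frozen surface without thawing the vial.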